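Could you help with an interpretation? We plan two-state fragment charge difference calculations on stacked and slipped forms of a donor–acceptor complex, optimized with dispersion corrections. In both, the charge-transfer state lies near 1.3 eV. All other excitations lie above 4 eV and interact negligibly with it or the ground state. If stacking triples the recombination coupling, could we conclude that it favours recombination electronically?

Poor stacking distances would be most people's concern, but you have allowed for dispersion.

You are restricting a model to two states, and anything wrongly excluded can end up in the answer. When local excitations crowd a charge-transfer state, recombination couplings can be inflated 30- to 100-fold despite the distant ground state, probably through mixing. Reports are mixed, so crowded systems need checking individually.

That error requires other states to mix with your pair. Yours are at least 2.7 eV away and barely interact with either member, so the two-state treatment is appropriate.

Go ahead, and read the result as usual. For weak coupling, tripling it contributes a factor of nine to the rate. Combine that with each form's driving force and reorganization energy to compare lifetimes.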